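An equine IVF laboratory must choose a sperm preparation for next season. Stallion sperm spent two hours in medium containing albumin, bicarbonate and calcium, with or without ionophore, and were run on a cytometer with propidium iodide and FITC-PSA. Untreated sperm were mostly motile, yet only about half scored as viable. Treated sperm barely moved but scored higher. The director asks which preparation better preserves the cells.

**1. Can these scores decide the matter?**

No. Motile sperm stick together in this medium and are gated out, leaving disproportionately dead cells. Viability can read 20–30 percentage points low, and total acrosome reaction reads high. Ionophore immobilizes sperm and releases them from clumps, which mimics protection.

**2. How should both preparations be remeasured?**

Record viability before dispersing clumps, because dispersal damages living membranes. Incubating in darkness at room temperature, stain one million sperm in 1 mL of Dulbecco's PBS with 1 µL of fixable red viability dye for 30 minutes. Fix in 2% paraformaldehyde and wash. Treat with 200 µL of 1% Triton X-100 for 10 minutes, wash, and resuspend in 133 µL of Accumax. Add FITC-PSA (about 37.5 µg/mL) for 10 minutes, then 200 µL of Accumax, and acquire. Red-dim cells were intact, and PSA-dim cells are reacted.

**3. When can the director choose?**

She can choose once percent intact minus percent motile, measured on a separate aliquot, is near zero or positive in the untreated sample. Motility must also inform her choice, since intact sperm may be immotile.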